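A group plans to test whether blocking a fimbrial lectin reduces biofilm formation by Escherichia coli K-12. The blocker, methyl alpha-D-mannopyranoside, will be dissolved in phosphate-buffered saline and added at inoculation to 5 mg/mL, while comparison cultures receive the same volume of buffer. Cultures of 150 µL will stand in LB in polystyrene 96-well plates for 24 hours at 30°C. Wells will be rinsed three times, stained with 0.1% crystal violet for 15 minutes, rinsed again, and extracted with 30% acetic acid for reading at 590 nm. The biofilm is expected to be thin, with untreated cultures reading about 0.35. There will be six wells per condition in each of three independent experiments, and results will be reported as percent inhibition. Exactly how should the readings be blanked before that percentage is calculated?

Zeroing on 30% acetic acid would remove the absorbance of the solvent and plate, but not crystal violet retained by polystyrene, adsorbed medium or incomplete rinsing. Whether that matters depends on its size relative to the untreated reading of 0.35.

Assuming a total background of 0.10, the true untreated signal would be 0.35 − 0.10 = 0.25. Halving the biofilm would give a reading of 0.10 + 0.125 = 0.225. Subtracting only an assumed solvent blank of 0.04 would then report 0.125/0.31 ≈ 40% inhibition instead of 50%. With a total background of just 0.05, the result would be 0.15/0.31 ≈ 48%. The error could thus be trivial or substantial, so the background needs measuring in wells that have been stained.

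A single stained blank might serve both conditions. The mannoside is neutral, colorless and very soluble, so it should rinse away without retaining dye. Nevertheless, matching blanks to each condition takes only a few wells and avoids that assumption. Unstained cultures would miss the retained dye, while a lectin-deficient strain would subtract real, lectin-independent biofilm, so neither is a suitable blank.

Each plate should therefore carry six uninoculated wells of LB plus buffer and six of LB plus blocker at 5 mg/mL, all at 150 µL and in positions comparable to the cultures. They should undergo the same 24-hour incubation, rinsing, staining and extraction. Any that are turbid before rinsing should be excluded as contaminated.

On each plate, the mean buffer blank is subtracted from the mean untreated reading, and the mean blocker blank from the mean treated reading. Percent inhibition is then 100 × [1 − (corrected treated mean / corrected untreated mean)], with negative values retained. One percentage is calculated per experiment, and the three are reported with their mean and spread.

The two blanks will probably be nearly equal and somewhat above acetic acid alone. Their size is uncertain, but confidence is high that these fully processed, cell-free wells are the right ones to subtract.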